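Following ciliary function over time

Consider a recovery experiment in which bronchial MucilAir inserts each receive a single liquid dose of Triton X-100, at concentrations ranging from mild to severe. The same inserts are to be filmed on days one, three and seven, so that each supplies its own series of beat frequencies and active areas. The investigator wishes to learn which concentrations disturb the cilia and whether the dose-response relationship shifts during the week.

Such data begin as changes in pixel brightness. Software counts the regions that fluctuate as active area and converts their rhythm into a frequency. Neither calculation establishes that the epithelium is alive. In surfactant-treated bronchial MucilAir, these readouts can remain high in largely dead tissue, and frequency actually rises at a Triton X-100 dose that kills nearly everything. Expect a mismatch at some cytotoxic doses anywhere from a day to a week after exposure. Repeated filming with an area threshold therefore cannot demonstrate recovery.

The essential addition is a record of survival for each filmed insert. At every session, sample medium for lactate dehydrogenase (LDH), film, wash and measure transepithelial resistance. At the last session, continue with resazurin and fixation for histology. Include extra inserts that are filmed and taken through the whole sequence on days one and three, so that the early curves also have matching viability values.

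Divide each background-corrected resazurin signal by the same day's vehicle mean, and interpret it with the other assays. Resistance alone is a poor guide, since living cultures can dip below 200 Ω·cm² and recover within the week.

For each day, plot both video readouts against viability before fitting. Retain small active areas from viable inserts as evidence of impaired cilia. Inspect the footage wherever a low-viability insert passes the area threshold. Report attached, beating cilia as survivors in damaged tissue, recording further fields where possible, and reject readings that come from debris, drift or detached cells.

Where false readings occur, a first, still unvalidated, rule is to omit from both fits any insert below 50% viability whose damage is confirmed by LDH or histology. Because this may discard real beating, repeat the fits at 30%, at 70% and with all inserts. Compare the curves when enough doses remain, and otherwise give that day's highest no-effect dose and lowest-effect dose.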